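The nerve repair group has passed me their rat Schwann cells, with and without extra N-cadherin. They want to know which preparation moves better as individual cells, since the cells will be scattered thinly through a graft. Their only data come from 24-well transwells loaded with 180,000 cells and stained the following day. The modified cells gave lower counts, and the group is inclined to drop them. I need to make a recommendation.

I cannot recommend dropping them yet. The graft needs lone cells to move, but this assay offered hardly any. Assuming a 15 µm diameter, 180,000 × 177 µm² ÷ 33 million µm² gives nearly complete coverage before spreading. Extra N-cadherin could tether those cells to each other and make the better migrator lose.

My priority is a thin seeding with an early stop. I will load both preparations at 20,000 and 200,000 per insert and sample at 4, 8 and 16 hours, short of a doubling. Schwann cells extend long processes, so I must inspect the tops before wiping. I want the earliest countable point where both thin seedings remain largely solitary. If counts are meagre, I will read whole membranes and set up more inserts.

I will compare modified-to-control ratios between densities at equal times. Should they diverge, the group gets both, and my recommendation follows the sparse result. The evidence for reversal is narrow and may not extend to Schwann cells, so the original answer could survive.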